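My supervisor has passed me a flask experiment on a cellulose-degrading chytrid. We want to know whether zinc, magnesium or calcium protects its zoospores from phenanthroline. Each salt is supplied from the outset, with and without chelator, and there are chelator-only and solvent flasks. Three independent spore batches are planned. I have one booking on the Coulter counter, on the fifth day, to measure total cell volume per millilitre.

One booking will not be enough. The counter sizes particles regardless of whether they are alive. A salt could save many spores yet leave them tiny, and I would score it as useless. Survivors need a chance to declare themselves by growing.

I will count an aliquot on day 5 as intended. Then I will gently pellet each culture and return its cells to the original flask in an equal volume of medium free of chelator and extra salts. A quick recount will flag losses. The second booking goes on day 9, or later if this strain is slow. I also need microscopy to check for crystals and cells stuck to the glass.

My comparison on each date is cell volume with salt and chelator minus cell volume with chelator only. Those reference flasks must go through the same spin and feeding, or I could credit a salt for spontaneous recovery.

An advantage that emerges only at the second session would show protection without growth during treatment. Evidence across species is thin, so I will pilot 4, 20 and 100 µM phenanthroline, looking for a dose between unaided recovery and irreversible damage.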